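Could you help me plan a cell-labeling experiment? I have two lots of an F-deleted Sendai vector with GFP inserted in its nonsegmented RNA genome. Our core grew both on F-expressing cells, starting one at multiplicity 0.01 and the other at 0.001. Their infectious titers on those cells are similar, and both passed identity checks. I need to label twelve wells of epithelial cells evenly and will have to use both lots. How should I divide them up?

Match the wells by infectious titer, using volume = cells per well × desired multiplicity / titer. That is a sound basis for these lots.

I would hesitate if your cargo were on a separate genome segment that the producer cells had made unnecessary. Very sparse seeding could then let particles without that segment multiply, and they would inflate the titer while delivering no cargo. Your GFP travels on the single RNA that also encodes the polymerase, so the vector cannot shed it by omitting a segment.

First, titrate thawed aliquots of both lots together in replicate, so that day-to-day assay variation does not become a dosing difference. Next, count the cells in a spare well and run a small dose range to find a multiplicity that labels well without harming them. Apply that multiplicity to all twelve wells, keeping the inoculum volume and exposure time constant. Spread each lot evenly across your experimental groups, and include an untreated well to set the fluorescence background. You do not need to remake the more sparsely seeded lot.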